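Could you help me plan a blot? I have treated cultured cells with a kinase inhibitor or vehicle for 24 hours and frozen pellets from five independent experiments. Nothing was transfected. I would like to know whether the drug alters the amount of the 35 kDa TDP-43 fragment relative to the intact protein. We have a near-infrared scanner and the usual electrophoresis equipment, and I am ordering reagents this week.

Order the mouse monoclonal Abcam ab57105, because the primary antibody matters more than anything else here. The popular rabbit polyclonal Proteintech 10782-2-AP looks suitable because its immunogen overlaps the fragment, but it can miss basal amounts while showing intact TDP-43 clearly. That could conceal a fall of more than half, which GSK3 inhibition can produce with little change in intact protein.

1. Lyse the pellets in RIPA, clear the lysates, separate them on a 4–12% gel and wet-transfer to PVDF.
2. Incubate with ab57105 at 1:1,000 overnight at 4°C, followed by a near-infrared anti-mouse secondary.
3. Record an unsaturated image of the 43 kDa band. You will probably need an overexposed view to see the fragment. Measure each band from raw data in which it is unsaturated, and check for spill from the brighter band.
4. Make sure the vehicle fragment could lose over half its signal and still be measured. If it is absent, question the antibody before ruling out cleavage. Longer exposure raises background too.
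5. Subtract local background. Calculate full-length/loading control, fragment/loading control and fragment/full-length, and divide each by its vehicle value. Agreement between the fragment ratios argues against a normalisation artefact. Five biological replicates are reasonable for a large effect.
6. If you can grow more cells, confirm that TDP-43 knockdown weakens the band. A caspase-generated fragment should also rise with staurosporine and fall with Q-VD-OPh.

This antibody preference comes from one laboratory, and experience elsewhere is mixed, so check it by running spare vehicle lysate with both antibodies. Lots may vary, and the preference is untested on nitrocellulose or insoluble fractions. Describe any decrease as a loss of soluble fragment, since reduced cleavage, faster clearance and aggregation could all weaken the band.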